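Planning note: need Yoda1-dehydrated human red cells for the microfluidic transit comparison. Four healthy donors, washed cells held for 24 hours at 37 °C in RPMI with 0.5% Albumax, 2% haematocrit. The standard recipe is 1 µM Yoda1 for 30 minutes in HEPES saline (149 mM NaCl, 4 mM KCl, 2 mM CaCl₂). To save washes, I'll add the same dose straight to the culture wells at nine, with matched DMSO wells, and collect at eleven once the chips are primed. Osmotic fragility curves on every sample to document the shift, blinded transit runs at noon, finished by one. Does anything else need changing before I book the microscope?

Albumax at 0.5% is about 5 grams per litre of mostly albumin, or roughly 75 µM. Your 1 µM Yoda1 would meet around seventy-five times as many molecules of a protein that readily binds hydrophobic compounds, and Yoda1 is very hydrophobic. The lipid already carried by Albumax is no guarantee against that. Even a modest dissociation constant of 10 µM, taken just for illustration, would leave only about 12% of the drug free. Since 1 µM is already below saturation for Piezo1 in protein-free saline, the same nominal dose in your wells could produce little dehydration.

Calcium shifts in the same unhelpful direction. RPMI contains about 0.4 mM, a fifth of the recipe's concentration. That is still thousands of times the free level inside a red cell, so it would probably suffice with well-activated channels. With fewer channels opening, however, the reduced influx has more trouble outrunning the calcium pump and activating the Gardos channel. Potassium is no obstacle, because roughly 5 mM instead of 4 mM barely alters the outward gradient that drives water loss.

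Two hours gives four times the usual exposure, but you cannot count on time to compensate. Albumin binding equilibrates quickly and holds the free concentration low, while the pump keeps removing calcium. Raising the dose would mean guessing at the binding with a poorly soluble compound, and titrating it would take more work than the washes. Your DMSO wells and blinding are sound, and the fragility curves would reveal a failed treatment, but only once the four donors' cells and the microscope slot were committed.

Keep the 24-hour hold, then wash the cells out of the medium into the albumin-free HEPES saline with 2 mM calcium, handling the DMSO samples identically. Give the standard 1 µM for 30 minutes. Starting the washes around ten and dosing at half past still lets you collect at eleven, so with that change you can book the microscope for noon.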